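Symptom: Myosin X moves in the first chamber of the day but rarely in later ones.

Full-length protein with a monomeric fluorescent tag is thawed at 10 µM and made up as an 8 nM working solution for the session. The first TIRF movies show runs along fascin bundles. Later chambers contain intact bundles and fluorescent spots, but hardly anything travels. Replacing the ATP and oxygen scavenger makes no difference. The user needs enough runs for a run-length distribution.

This pattern can arise when dimers formed in the stock come apart in the working solution. With a Kd of 0.6 µM, about 84% of chains are paired at 10 µM, against 2–3% at equilibrium at 8 nM. The first chamber may receive pairs that later chambers no longer get.

**Remedy:** Stop making one solution for the whole session. Keep the protein at 10 µM, get each chamber completely ready, and dilute a small portion just before loading it. Start recording promptly at 5–10 frames per second.

**Check:** Load the old solution and a new dilution into matching chambers. Count runs per actin length per minute in unbleached fields, and follow the new sample over time to set a cutoff. Recovery supports dimer carryover, although adsorption or inactivation in the dilute tube could contribute. The dimer lifetime itself is not established.

**Avoid:** Do not conclude from the equilibrium fraction, a guessed off-rate or autoinhibition that cargo or a zipper is required. Promptly loaded native myosin X can supply enough active dimers on its own.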